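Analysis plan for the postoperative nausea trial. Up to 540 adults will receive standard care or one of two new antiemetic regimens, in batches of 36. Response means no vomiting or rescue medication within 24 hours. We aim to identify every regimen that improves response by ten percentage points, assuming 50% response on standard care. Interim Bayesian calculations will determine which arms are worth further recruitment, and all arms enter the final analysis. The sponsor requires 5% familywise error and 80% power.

The first stage will be enlarged, 36 patients at a time, until simulated familywise error is at most 5%. These simulations will use 50% response in every arm, dropping by expected loss and a fixed total of 540. They presuppose that the single-stage design meets both targets with type I error to spare. Otherwise, we will first revise the size or margin.

The single-stage check alone is insufficient because dropping can raise false positives, probably by preserving a lucky treatment estimate or an unlucky control estimate.

Each arm will have a Beta(1 + responses, 1 + failures) posterior. At each look, we will continue the set of arms whose next batch offers the largest expected gain in the probability that our best decision is correct.

Once the first stage is settled, we will check power and store all gains and decisions under both hypotheses. We will then replay those trials, stopping when the gain is at most a candidate threshold, and adopt the largest threshold meeting both targets. Validation will use 5,000 new trials per hypothesis.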